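Sticky bacteria ought to sink, a microbiologist might think. But to settle in a standing tube, cells must also meet in suspension and build large clumps. Some surface proteins leave settling unchanged, yet slow the dispersal of cells packed together by centrifugation. The tube asks for more than stickiness, and a test that asks too much undercounts what it was meant to find.

**Exercise**

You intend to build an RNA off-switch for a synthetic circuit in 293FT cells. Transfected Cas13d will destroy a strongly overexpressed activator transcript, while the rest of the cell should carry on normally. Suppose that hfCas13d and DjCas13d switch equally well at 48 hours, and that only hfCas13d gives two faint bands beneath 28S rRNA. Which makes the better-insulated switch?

**Solution**

These observations cannot tell you. Like settling, the bands need something extra: an enzyme must both cut bystanders and attack rRNA in a recognisable way. That second trait may be particular to CasRx and its derivatives, including hfCas13d.

The analogy warns only that a blank lane may conceal activity. Which enzyme conceals it has to be learned, and in these cells it is DjCas13d, which dysregulates hundreds more genes while sparing rRNA. Following the gel would probably give you the more disruptive switch.

Give the bands no vote, even as grounds for exclusion. The bacterial remedy is to force contact, but here you change the molecule being watched. Express untargeted mCherry, independent of the circuit, from matching enzyme plasmids. Run three or four wells each with targeting and non-targeting guides, subtract background at 48 hours, and divide the first signal by the second. With knockdown comparable, build the switch from the enzyme whose quotient lies nearest one.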